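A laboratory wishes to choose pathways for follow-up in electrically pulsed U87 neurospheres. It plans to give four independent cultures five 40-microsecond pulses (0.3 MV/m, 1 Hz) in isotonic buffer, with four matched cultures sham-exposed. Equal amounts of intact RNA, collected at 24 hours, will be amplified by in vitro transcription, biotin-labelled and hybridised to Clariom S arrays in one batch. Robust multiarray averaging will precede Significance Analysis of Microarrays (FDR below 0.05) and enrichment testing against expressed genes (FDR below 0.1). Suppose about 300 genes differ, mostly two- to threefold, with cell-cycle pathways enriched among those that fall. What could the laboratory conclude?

If your follow-up led nowhere despite clean shams and good arrays, I would look first at which cells supplied the RNA. Your field is 3 kV/cm, enough to permeabilise cells and possibly kill some. If cycling cells were preferentially lost, the survivors could show fewer cell-cycle transcripts without any cell changing its expression, and their RNA would still be intact. However, a two- to threefold fall by selection alone would require losing at least half to two-thirds of the cycling cells while sparing the rest, with little recovery by 24 hours. Reduced proliferation after membrane stress is the likelier explanation.

The shams also cannot reveal heating during the pulses. Assuming saline-like conductivity, the total of 200 microseconds gives a rough upper estimate of 6–7 °C before any cooling, and less in a low-conductivity buffer. A brief rise of that size from room temperature is unlikely to explain the pattern a day later.

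Finally, equal RNA input and quantile normalisation would conceal a uniform change in RNA per cell. That makes your results relative, but a uniform shift would not single out cell-cycle genes. About 300 changes among many thousands of expressed genes sit comfortably within the normalisation's assumptions, and your expressed-gene background avoids enrichment that merely reflects what U87 cells normally transcribe.

You could conclude that pulsing changes the expression profile of the cells present at 24 hours, including a coordinated relative fall in cell-cycle transcripts, and that cell-cycle regulation is a sound choice for follow-up. The likeliest reading is slowed proliferation or arrest. EdU incorporation and DNA-content profiles, alongside viable cell counts, would test that directly, and regrowth of the spheres would show whether it lasts.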